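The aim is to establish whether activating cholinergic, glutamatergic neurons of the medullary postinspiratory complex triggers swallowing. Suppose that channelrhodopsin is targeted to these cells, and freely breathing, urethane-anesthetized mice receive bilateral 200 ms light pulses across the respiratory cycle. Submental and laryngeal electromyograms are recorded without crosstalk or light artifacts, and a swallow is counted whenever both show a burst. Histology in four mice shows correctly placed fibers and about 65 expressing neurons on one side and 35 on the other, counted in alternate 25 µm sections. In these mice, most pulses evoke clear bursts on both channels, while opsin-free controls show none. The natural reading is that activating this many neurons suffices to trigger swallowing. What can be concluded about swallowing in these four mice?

Light can heat tissue as well as open channelrhodopsin, but the opsin-free mice show no bursts, so I can set aside light alone as the cause. Crosstalk and optical artifacts are excluded, and the fibers are correctly placed. Urethane may alter reflex thresholds, but it cannot explain opsin-dependent responses locked to the pulses. I accept that stimulation drives real activity in both muscle groups.

The counts total about 100 neurons, but they come from alternate sections, so the expressing population is probably nearer 200, somewhat fewer after allowing for split cells. Expression also doesn't tell me how many fired. I therefore can't attach a sufficient number to the response.

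Next I need to know what the scoring rule admits besides swallows. Submental muscles also move the jaw and stabilize the upper airway, and laryngeal muscles contract during ordinary postinspiration and protective closure. This matters particularly here, because the stimulated region is implicated in postinspiratory motor output. Driving it for 200 ms could recruit both groups without engaging the swallow pattern generator, and every such response would be counted as a swallow. The opsin-free controls would be silent either way.

A swallow should have a stereotyped sequence, with submental activity typically leading laryngeal activity, and should run its course once triggered. Direct motor drive would more likely follow the light's onset and duration. Neither distinction enters the stated criterion. The high response rate doesn't help me, since these mice could be swallowing on most trials, some trials or none.

I conclude that stimulation evokes submental and laryngeal activation in these four mice, but that swallowing is not established. Before calling the events swallows, I would rescore the existing traces for sequence, shape and duration against spontaneous or water-evoked swallows recorded under the same conditions.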